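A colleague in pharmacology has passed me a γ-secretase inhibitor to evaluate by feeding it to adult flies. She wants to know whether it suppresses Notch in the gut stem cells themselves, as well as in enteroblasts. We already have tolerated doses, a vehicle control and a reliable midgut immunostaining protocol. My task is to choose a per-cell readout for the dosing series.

Notch activity in untreated midgut stem cells is real but low, far beneath that of enteroblasts. Su(H)GBE-lacZ registers only the enteroblasts, so with that usual choice, stem cells would read as blank on both vehicle and drug. I need E(spl)mβ-lacZ, which gives them a faint signal that an inhibitor could reduce.

Alongside the doses, I will process reporter-free flies to define staining background, and reporter flies with adult-restricted Notch RNAi to show what pathway loss looks like. Temperatures and reporter dosage must match. Unless RNAi removes the faint signal, I cannot interpret the drug's effect.

I will identify stem cells by small size and Delta, set imaging for their dim staining, and subtract the reporter-free median from each cell's mean. Inhibition may remove bright enteroblasts and their stray light, so I will shrink the masks and compare cells without bright neighbours.

Lingering β-galactosidase could hide an early response, so I will sample several feeding durations. With linearity untested, I will report reduced staining without converting it into percent inhibition.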